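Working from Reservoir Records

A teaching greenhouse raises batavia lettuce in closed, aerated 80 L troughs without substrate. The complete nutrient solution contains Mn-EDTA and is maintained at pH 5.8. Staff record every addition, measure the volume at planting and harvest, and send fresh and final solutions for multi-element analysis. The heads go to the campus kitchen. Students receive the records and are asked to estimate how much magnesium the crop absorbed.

The usual calculation counts everything that leaves the solution as uptake, and its weakness is that any other loss gets credited to the plants. This matters for manganese, for which the share missing from both crop and solution can be anything from zero to over half, despite chelation and controlled pH. Manganese uptake therefore has to come from tissue mass and concentration.

This exercise, however, concerns magnesium. It stays dissolved in an ordinary nutrient solution at pH 5.8, and, like most elements, its budget generally closes within about 10%. The usual calculation is appropriate, and the records are sufficient.

1. Find the starting amount in milligrams by multiplying the measured magnesium concentration (mg/L) by the initial volume (L). Use the analysis in preference to the recipe, since source water can contribute magnesium.
2. Multiply the volume of each refill by its measured concentration, and add these amounts together.
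3. Include any magnesium introduced during pH control. Add this and the refill total to the starting amount to obtain total input.
4. Multiply the concentration at harvest by the volume at harvest to find the amount remaining. Use the measured volume, because the trough may not have been full.
5. Calculate uptake as total input minus the amount remaining. Divide by the number of plants if a value per plant is wanted.
6. Repeat for each trough, and report the mean and the spread among troughs.

Most of the care belongs in the bookkeeping. Refills can supply a large part of the total, so comparing only the first and last concentrations can badly understate uptake. A concentration may even remain steady while the plants absorb all the magnesium being added.

With every addition counted, students can report the result as the crop's magnesium uptake, estimated from solution depletion. It needs no correction factor or additional tissue analysis.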